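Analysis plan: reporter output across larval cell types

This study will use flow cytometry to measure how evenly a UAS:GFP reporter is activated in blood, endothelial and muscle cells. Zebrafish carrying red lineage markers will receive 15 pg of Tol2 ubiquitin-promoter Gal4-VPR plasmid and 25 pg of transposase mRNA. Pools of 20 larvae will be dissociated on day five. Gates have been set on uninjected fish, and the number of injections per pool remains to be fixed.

Cytometry samples only survivors, and this Gal4-VPR regimen should leave almost none. Larger batches would probably just fill pools with weak expressers. We will therefore substitute QF-VPR and QUAS:GFP, because QF's DNA-binding domain is much better tolerated with the same activator.

As independent confirmation is limited, we will first test 1, 3, 7.5 and 15 pg with transposase, recording day-five health and fluorescence against all embryos injected. Injections per pool will equal 20 divided by the healthy, GFP-positive fraction, plus a reserve. A fraction near zero will trigger redesign of the driver or its expression.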